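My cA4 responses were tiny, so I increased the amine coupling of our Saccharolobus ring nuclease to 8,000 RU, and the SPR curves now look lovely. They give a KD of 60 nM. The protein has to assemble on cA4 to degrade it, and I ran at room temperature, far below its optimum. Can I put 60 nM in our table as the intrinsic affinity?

Hold off, because that extra protein may let neighbours assemble into working enzyme. Even sluggish room-temperature cleavage can outpace a tight binder's dissociation, and the departing pieces make binding look weaker, possibly by tens of fold.

Work back down through about six loadings, refitting each, and tabulate the KD at which further dilution changes nothing. Alongside, inject fully 2′-fluoro cA4, checked for resistance to cleavage. A constant analogue KD matching that plateau supports your entry. If the responses vanish first, give an upper limit. Support comes from only one enzyme, which makes this control essential.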